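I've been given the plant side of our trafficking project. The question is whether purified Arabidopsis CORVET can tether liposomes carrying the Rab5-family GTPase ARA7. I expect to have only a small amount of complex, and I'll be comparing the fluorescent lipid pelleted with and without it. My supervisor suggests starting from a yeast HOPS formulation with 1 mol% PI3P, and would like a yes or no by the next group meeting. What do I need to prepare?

A quick "no" from those liposomes could blame the protein for an unsuitable membrane. Yeast CORVET needs high PI3P and the right lipid background, while HOPS gets by on much less. I can't assume that the plant complex shares this requirement, but I should allow for it before spending my sample.

My first attempt will use the mixture that works for yeast CORVET. In mol%, I need 10 PI3P, 18 soy PI, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE, together with four dilinoleoyl lipids: 37.6 PC, 18 PE, 4.4 PS and 2 PA. I'll keep everything, as high PI3P doesn't rescue the yeast complex on palmitoyl-oleoyl lipids or bare PC/PE.

I'll also borrow its starting conditions: 100 nm liposomes, one prenylated GTP-loaded Rab per 1,000 lipids, 0.17 mM lipid and 100 nM complex, for 10 minutes at 27 °C. Signal must beat both buffer-only and ARA7-free controls. If it doesn't, I'll check lipid quality, Rab loading and protein integrity, and report only that these conditions failed. I'm ordering the full mixture today.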